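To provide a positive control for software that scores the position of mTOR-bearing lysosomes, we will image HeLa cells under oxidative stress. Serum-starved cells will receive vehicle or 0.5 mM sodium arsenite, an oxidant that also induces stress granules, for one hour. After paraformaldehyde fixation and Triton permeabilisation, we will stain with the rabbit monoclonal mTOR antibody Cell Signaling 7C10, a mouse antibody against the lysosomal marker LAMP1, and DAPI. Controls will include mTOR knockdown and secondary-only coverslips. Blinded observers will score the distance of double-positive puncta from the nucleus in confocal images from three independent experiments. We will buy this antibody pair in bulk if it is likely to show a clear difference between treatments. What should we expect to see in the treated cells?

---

Oxidative stress promotes dynein-driven transport of lysosomes towards the microtubule-organising centre, so arsenite should draw them towards the nucleus. The first concern is that serum starvation also shifts lysosomes inward, which could leave little room for further movement. However, serum withdrawal is milder than removing amino acids as well, and flat, well-spread HeLa cells generally retain many lysosomes scattered through the cytoplasm. At motor speeds approaching a micrometre per second, even intermittent runs can carry these ten or twenty micrometres within an hour. Starvation may narrow the contrast but is unlikely to erase it.

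Scoring would also fail if mTOR left the lysosomes. Its recruitment depends mainly on amino acids acting through the Rag GTPases, whereas serum factors mainly regulate its activity through TSC and Rheb. Serum-free medium still supplies amino acids, so double-positive puncta should be present at baseline. Arsenite can alter mTORC1 signalling, but a distance measurement needs only enough remaining signal to identify each punctum.

Stress granules will form at this dose and may recruit some mTOR, raising the possibility of scoring the wrong structures. They have no membrane and lack LAMP1, however, so requiring both markers in a confocal section excludes most of them. Occasional overlap with a neighbouring lysosome should barely shift the overall distribution.

That leaves the staining itself. Triton can extract some lysosomal membrane signal, but LAMP1 is abundant and usually remains readily detectable after paraformaldehyde fixation. The 7C10 clone is a standard reagent for lysosomal mTOR, the two host species allow separate detection, and the knockdown and secondary-only coverslips cover specificity.

The treated cells will probably show mTOR and LAMP1 double-positive puncta gathered in a tighter cluster beside the nucleus, with a depleted periphery and shorter distances than in vehicle cells. The direction is more certain than the size of the shift, but a difference clear to blinded observers is likely. Go ahead with the experiment and the antibody purchase as planned.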